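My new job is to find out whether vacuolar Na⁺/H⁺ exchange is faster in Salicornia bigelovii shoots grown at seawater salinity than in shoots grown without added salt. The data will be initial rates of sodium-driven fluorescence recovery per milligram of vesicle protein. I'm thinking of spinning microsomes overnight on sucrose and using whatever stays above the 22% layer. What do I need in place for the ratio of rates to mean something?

The ratio depends first on which membranes reach the cuvette. After an overnight sucrose gradient, tonoplast from these shoots sits at roughly 26–31% sucrose, an estimated 1.12 g/mL, under both growth conditions. My 22% layer is only about 1.09 g/mL. The size of the loss isn't established, but I could end up comparing two unrepresentative scraps of the vacuolar membrane.

So I'll change the preparation. I'll match each homogenization buffer to its shoots' sap osmolality with sucrose, pellet the microsomes and run them on continuous 20–45% sucrose at 100,000 × g for 14 hours at 4°C. Each gradient will give twelve 2 mL fractions for refractometry and blotting.

With equal volumes loaded, a fraction's V-ATPase signal divided by the summed signal gives its share. Plasma membrane H⁺-ATPase and PsbA will show what else comes along. Exchange assays need sealed vesicles, so carbonate and urea stay out.

I'll pool the V-ATPase peak separately for each preparation and calculate the salt-to-control ratio from rates measured on those pools.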